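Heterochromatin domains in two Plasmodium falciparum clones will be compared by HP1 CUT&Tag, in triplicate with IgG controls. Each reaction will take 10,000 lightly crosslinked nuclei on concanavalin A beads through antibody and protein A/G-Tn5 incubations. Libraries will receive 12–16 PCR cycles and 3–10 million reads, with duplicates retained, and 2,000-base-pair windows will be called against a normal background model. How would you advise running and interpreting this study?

CUT&Tag was developed on mammalian cells, and 10,000 haploid parasite nuclei hold only about 0.25 ng of DNA, so sparse sampling deserves a thought. What matters, though, is copies per locus, and you start with at least 10,000. HP1 also densely coats domains spanning many kilobases. Even 1% recovery would leave roughly 100 genomes contributing to each window, so losses would need to be extreme to hide a domain. Your reads give roughly 250 to 900 per window on average, with more in heterochromatin. Retaining duplicates is reasonable in such a small target, though they can overstate precision.

The method also assumes fairly even recovery and mapping, whereas this genome is AT-rich with repetitive subtelomeres. Composition bias should be largely shared between clones and small beside HP1 enrichment, but a deleted or divergent segment can resemble lost heterochromatin.

I would run the study as planned, using stage-matched parasites, the fewest PCR cycles that suffice and a lowered extension temperature of about 60–62°C. Fit the background to euchromatic windows, and check that calls survive deduplication. Expect clear subtelomeric and internal var cluster domains, mostly shared between clones. Trust reproducible differences spanning several uniquely mappable windows once genomic DNA confirms the sequence is present in both, and treat single-window boundary shifts as tentative.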